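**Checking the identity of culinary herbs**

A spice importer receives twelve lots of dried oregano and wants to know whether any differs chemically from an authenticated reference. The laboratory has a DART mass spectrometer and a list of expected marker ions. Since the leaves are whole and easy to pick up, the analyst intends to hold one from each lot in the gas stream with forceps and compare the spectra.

Whole dried leaves can scorch and shed fragments into the inlet, contaminating it much as powder would. Oregano markers from one lot may then appear in the next. Enclose the leaf in filter paper, which retains solids while passing desorbed compounds.

Wearing gloves, fold a 7 cm disc of qualitative cellulose paper (80 g/m²) in half twice. Put 10 mg of leaf in the cone's tip and clamp it shut without glue or staples. With the source 3 cm from the inlet, fix the tip on the gas axis at a repeatable height, keeping the holder outside the stream.

Start in positive mode with helium at 3 L/min, 350 °C and a 50 V grid for 30 seconds. Run the reference in triplicate, adjusting height and temperature until the weakest marker consistently exceeds a signal-to-noise ratio of 3. Stay within 400 °C and one minute.

Run empty cones at each setting and after strong samples, and look for debris and scorching. Paper can weaken minor ions, so confirm a missing marker before rejecting a lot.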